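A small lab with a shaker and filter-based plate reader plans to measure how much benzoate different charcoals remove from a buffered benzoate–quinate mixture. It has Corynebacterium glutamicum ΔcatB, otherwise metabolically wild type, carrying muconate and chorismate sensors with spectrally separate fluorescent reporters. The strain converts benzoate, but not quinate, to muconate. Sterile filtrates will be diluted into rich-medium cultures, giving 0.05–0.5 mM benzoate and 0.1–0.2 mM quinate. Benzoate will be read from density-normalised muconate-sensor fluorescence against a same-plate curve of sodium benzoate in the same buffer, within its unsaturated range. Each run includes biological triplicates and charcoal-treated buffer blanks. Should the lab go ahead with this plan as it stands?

The samples and standards differ in two ways that I can see: the samples have touched charcoal, and they contain quinate. Charcoal fines should mostly be removed by filtration, and the treated buffer blanks would reveal leached material that fluoresces or induces the sensor. Buffering and dilution limit any pH shift.

Once in the culture, benzoate passes through catechol to muconate and accumulates at the catB block. That happens equally in the standards, so the same-plate, unsaturated curve accounts for conversion efficiency and the effects of rich medium.

Quinate at 0.2 mM is under 40 mg per litre, too little extra carbon to matter much in rich medium, especially after density normalisation. It might feed chorismate and light the other sensor, but that reporter is spectrally separate. It also cannot become muconate. But where does the rest go? With metabolism otherwise intact, it passes through dehydroshikimate to protocatechuate, whose ring is opened to give 3-carboxy-cis,cis-muconate. Deleting catB leaves that branch working. The cells will therefore make a close structural relative of muconate in the same compartment as the sensor.

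I don't know whether this sensor responds to that compound, and the intermediate may be consumed too quickly to matter. Still, the absence of conversion to muconate doesn't establish the absence of a signal, and quinate can be up to four times as abundant as benzoate. Neither the standards nor the blanks contain it, and triplicates would just repeat the bias. Cross-activation would make residual benzoate look too high, especially for the best charcoals. Adding a fixed amount of quinate to the standards wouldn't necessarily correct this, because each charcoal may remove a different share.

I wouldn't go ahead unchanged, since quinate interference is a credible risk that the controls cannot detect. I would first run one plate of benzoate curves, including zero benzoate, with 0, 0.1 and 0.2 mM quinate. If they coincide, the plan can proceed, and if they separate, benzoate needs an independent assay.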